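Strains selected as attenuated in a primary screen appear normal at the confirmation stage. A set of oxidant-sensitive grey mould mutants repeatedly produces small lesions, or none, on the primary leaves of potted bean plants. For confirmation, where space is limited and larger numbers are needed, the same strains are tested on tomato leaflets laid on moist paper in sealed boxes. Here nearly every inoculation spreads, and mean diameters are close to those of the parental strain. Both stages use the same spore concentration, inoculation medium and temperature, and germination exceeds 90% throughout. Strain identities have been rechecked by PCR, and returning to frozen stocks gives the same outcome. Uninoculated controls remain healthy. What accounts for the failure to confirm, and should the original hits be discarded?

The confirmation assay is probably too permissive, and the hits should be kept. Detached tomato leaves can largely hide defects that Botrytis oxidant detoxification mutants show on attached bean. The near-universal spreading fits this explanation.

Whether detachment, humidity or host is responsible is uncertain. In boxed leaflets, defences decline, senescence begins and inoculation droplets never dry. Bean's oxidative response or other defences may also be more restrictive than tomato's.

To separate these, test the parent and two or three mutants on attached and detached leaves of both hosts, using one preparation of ungerminated spores per strain. Include some potted plants enclosed at box humidity. Loss of attenuation on detached bean implicates detachment, loss on enclosed plants implicates humidity, and normal virulence on tomato under all conditions points to the host. Pair mutant and parent on each leaf, test the strain × host interaction, and score the proportion of spreading lesions separately from their diameter, since the defect may lie in establishment.

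If space dictates boxes, try detached bean leaves with fewer spores, less nutrient in the droplet and an earlier reading, and adopt the assay only once it distinguishes a known attenuated strain. Otherwise, confirm on potted beans in successive small batches. Add intact Nicotiana benthamiana or Arabidopsis before discarding any hit, since hosts expose different defects. Complementation, scored on intact bean, is then the proper test that each mutation is responsible.

To implicate host oxidants, check that unstressed growth is normal, then compare wild-type Arabidopsis with a line impaired in RBOHD activation. A higher ratio of mutant to parent lesion size on the impaired plants supports that explanation, even if rescue is partial.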